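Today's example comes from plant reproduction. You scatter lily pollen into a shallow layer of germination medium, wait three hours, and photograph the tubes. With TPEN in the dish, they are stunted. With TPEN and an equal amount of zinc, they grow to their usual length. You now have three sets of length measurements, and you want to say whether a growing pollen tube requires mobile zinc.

Ask yourselves what the added zinc did. It filled the chelator, and it leaves slowly, so that TPEN could hardly capture anything else. You have learned that stunting requires empty TPEN.

What else would empty TPEN take? Copper, even the tightly bound Cu(I) inside cells. Oxygen turns TPEN-bound Cu(I) into Cu(II), which is held thousands of times more tightly, so the transfer keeps going. That chemistry is known from buffer, and you should assume it can operate in your dish.

So set up four dishes together: vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I). PSP-2 crosses membranes and selectively binds Cu(I). Find tolerated doses for pollen first, including the loaded complex, and check metal depletion by mass spectrometry if you have enough material.

Stunting by PSP-2 that disappears with copper loading implicates copper. Stunting by TPEN alone, despite verified copper loss with PSP-2, favors zinc, but leaves iron and manganese open. And if a loaded chelator stunts the tubes, suspect something other than metal removal.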